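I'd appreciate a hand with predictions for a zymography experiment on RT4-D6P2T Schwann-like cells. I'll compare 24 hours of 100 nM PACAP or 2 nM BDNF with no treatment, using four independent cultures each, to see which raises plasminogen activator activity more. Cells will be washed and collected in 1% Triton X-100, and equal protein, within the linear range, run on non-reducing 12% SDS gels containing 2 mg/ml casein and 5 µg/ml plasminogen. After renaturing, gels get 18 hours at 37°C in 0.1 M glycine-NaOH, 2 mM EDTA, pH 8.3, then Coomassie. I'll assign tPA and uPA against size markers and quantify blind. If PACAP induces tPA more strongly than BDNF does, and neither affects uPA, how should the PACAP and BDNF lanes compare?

I first want to check whether the gel has enough plasminogen to report a difference. At 5 µg/ml it is roughly 55 nM, against about 85 µM casein, or some 1,500 casein molecules per potential plasmin. Over 18 hours, each plasmin would need only a few cleavages per minute to clear that, which is feasible. Strong bands could exhaust the local casein and look alike, but loading within the linear range covers that. EDTA suppresses metalloproteinases while leaving these serine proteases active.

Next I wonder whether the unequal doses handicap BDNF. At 2 nM it is about 50 ng/ml, a normal effective dose, and 100 nM PACAP is well above its receptor's low nanomolar affinity. A millilitre of the BDNF medium holds about 10^12 molecules, against perhaps 10^10 to 10^11 binding sites on a million cells, so early depletion seems unlikely. Some peptide will degrade over a day, but signalling begins within minutes.

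I also consider secretion, since washing discards tPA released into the medium. To reverse the ranking, PACAP would have to reduce the retained fraction enough to cancel its greater induction. After 24 hours, I would expect increased synthesis to enlarge the intracellular and surface-bound pools too, so this mainly means describing the result as cell-associated activity.

I therefore expect a clearer, probably broader band at roughly 65 to 70 kDa against the blue background in the PACAP lanes than in the BDNF lanes. Integrated tPA clearing should rank PACAP first, then BDNF, then untreated, provided BDNF induces some tPA. The uPA band at roughly 45 to 50 kDa, if detectable, should look similar in all three groups.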